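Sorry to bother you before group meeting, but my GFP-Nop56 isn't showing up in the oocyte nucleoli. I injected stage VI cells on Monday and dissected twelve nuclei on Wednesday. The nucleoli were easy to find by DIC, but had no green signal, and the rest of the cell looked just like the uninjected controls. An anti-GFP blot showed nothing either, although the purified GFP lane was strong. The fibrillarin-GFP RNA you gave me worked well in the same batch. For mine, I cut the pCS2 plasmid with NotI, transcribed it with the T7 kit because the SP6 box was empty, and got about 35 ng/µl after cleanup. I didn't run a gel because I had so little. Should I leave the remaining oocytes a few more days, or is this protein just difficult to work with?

The T7 kit is almost certainly the problem. In pCS2, SP6 makes the sense transcript, while the T7 promoter sits at the other end of the insert, facing backwards. NotI cuts beyond the poly(A) signal, so T7 would have given you antisense RNA at best. That fits the blank blot, and waiting won't help those oocytes. You have no reason yet to think Nop56 is difficult.

Borrow or order an SP6 kit that includes cap analog, such as mMessage mMachine. NotI is still the right enzyme, provided it doesn't cut your insert. Confirm complete digestion, clean up the DNA, and transcribe 1 µg for two hours at 37°C. Expect roughly 10 to 20 µg of RNA. Run about 200 ng on a denaturing gel to check for one band of the right size, and freeze the rest in small aliquots.

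If SP6 will take a while to arrive, you can PCR the insert and SV40 poly(A) region with a T7 promoter on the forward primer, then make capped RNA with your T7 kit.

Inject about 10 to 20 ng into fresh oocytes, with fibrillarin-GFP in siblings again, and dissect at 24 and 48 hours. Freeze a few for a blot. If good RNA still gives no band, sequence across the start codon and the GFP junction. If you get full-length protein in the nucleus but no nucleolar enrichment, try 100 to 500 pg in embryos and image after gastrulation before changing the tag. Nop56 is a core snoRNP subunit, so it might join new complexes in dividing cells more readily than those already built in an oocyte.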